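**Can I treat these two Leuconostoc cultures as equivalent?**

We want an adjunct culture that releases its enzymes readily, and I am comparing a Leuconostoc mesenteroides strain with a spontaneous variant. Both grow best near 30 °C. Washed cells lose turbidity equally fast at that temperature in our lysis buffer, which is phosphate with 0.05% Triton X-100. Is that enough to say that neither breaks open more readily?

**Best answer**

Compare them in warmer buffer without detergent before deciding. Triton disrupts the membranes of both strains, which can conceal any difference arising there. Plain buffer at 30 °C may leave both nearly intact, so use warmth to encourage lysis.

Harvest three or more independent cultures of each at an OD600 near 0.6. Wash them in 50 mM potassium phosphate, pH 7.0, and resuspend to roughly 0.7. Load one plate for 30 °C and another for 37 °C, giving every culture wells with and without 0.05% Triton. If reader time is scarce, protect the 37 °C pair.

Record OD600 every quarter of an hour, running longer if little happens. Subtract blanks and calculate percentage lysis as 100 × (1 − ODt/OD0). Look within each condition for a gap larger than the scatter among cultures, then repeat on another day.

The evidence for this approach comes from one Lactococcus strain family, so 37 °C is only a starting point moderately above your optimum. Check any promising difference in your actual product.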